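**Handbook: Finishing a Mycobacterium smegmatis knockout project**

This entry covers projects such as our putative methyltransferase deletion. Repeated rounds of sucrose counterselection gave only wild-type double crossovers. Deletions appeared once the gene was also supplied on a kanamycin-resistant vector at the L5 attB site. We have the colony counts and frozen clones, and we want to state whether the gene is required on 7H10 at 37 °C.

Writing "essential" now could mislabel a gene whose null grows almost normally. To be recovered, a mutant must arise, compete with wild-type siblings and survive sucrose, and a second copy may help only at those stages. How often this misleads is unknown, so test each gene.

1. Confirm the native deletion and that attB holds the only intact copy. Another copy would make the gene look dispensable.
2. Prepare an empty hygromycin-resistant L5 vector and a version carrying the gene. Either can displace the resident vector, and the second shows whether exchange works.
3. Electroporate equal amounts into parallel aliquots of the deleted strain, so that yields are comparable.
4. Plate on 7H10 at 37 °C with hygromycin alone, because kanamycin would select for keeping the gene. Incubate well beyond the usual time to catch slow growers.
5. Patch for kanamycin sensitivity. Colonies with both resistances probably retain the original copy.
6. Check candidate nulls by PCR and Southern blot, since marker loss does not exclude an intact gene elsewhere.
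7. Divide verified swaps by micrograms of DNA for each vector. This comparison decides the question.

If yields are similar, the gene is dispensable under these conditions. Passage a null without antibiotic and screen for vector loss to obtain an unmarked strain. Measure its growth and complement any phenotype.

If only the gene-carrying vector swaps in, essentiality is well supported, and regulated depletion can corroborate it. If nulls are very rare, sequence them for suppressors. If neither vector swaps in, the test is uninformative, and a copy that cannot be exchanged calls for depletion instead.

While this work is pending, report the counts and say that the deletion was recovered only with a second copy. Add that this fits a growth requirement, but that establishing one requires removing or depleting that copy.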